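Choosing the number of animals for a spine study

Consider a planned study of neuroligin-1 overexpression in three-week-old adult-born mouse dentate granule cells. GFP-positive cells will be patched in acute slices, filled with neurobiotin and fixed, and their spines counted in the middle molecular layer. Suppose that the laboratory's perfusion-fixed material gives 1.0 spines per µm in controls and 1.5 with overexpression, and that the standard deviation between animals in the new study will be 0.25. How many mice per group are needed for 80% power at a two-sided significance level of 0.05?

First convert the expected difference to the scale of filled cells. At this age, cells that are patched, filled and fixed in slices show a little over half the perfused spine density, and even a brilliant fill can fall short. Neuroligin-1 raises density by a similar ratio in both preparations, so the absolute difference roughly halves.

As a working estimate, multiply both means by 0.56. They become 0.56 and 0.84 spines per µm, and the difference, Δ, shrinks from 0.50 to 0.28.

Next calculate the animals per group as n ≈ 16σ²/Δ², where σ is the standard deviation. Here n ≈ 16 × 0.0625/0.0784, or 13, and adding one allows for using a t test. The unconverted difference would have given only four before that allowance, leaving the study badly underpowered.

Then measure your own factor before committing the full cohort. In control and overexpressing cells of the same age and dendritic layer, count spines in perfused tissue, unpatched slice cells and filled cells, using one anti-GFP stain and one imaging depth. Count the neurobiotin channel as well. Spines might withdraw during slicing or filling, or thin ones might remain in place and escape detection, and neither account has the advantage. These counts show whether the deficit accompanies the slice, the patched cell or the label. Substitute your filled-to-perfused ratio for 0.56 and recalculate.

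Finally, begin with a design that compares filled cells against filled controls, which does detect the neuroligin-1 increase. Keep marker, brightness, time since slicing, fill duration and fixation alike between groups. Report the treated-to-control ratio beside densities labeled by preparation, without pooling in the perfused material.

For this study, budget for 14 mice per group, and settle the final number once the matched counts are in.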